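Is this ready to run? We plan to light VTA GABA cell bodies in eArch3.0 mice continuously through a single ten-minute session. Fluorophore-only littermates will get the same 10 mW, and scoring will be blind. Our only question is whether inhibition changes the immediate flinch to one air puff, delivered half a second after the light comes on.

Most people would ask about heating, but your identically lit littermates account for that.

What caught my eye was the long, unbroken treatment, since living systems often respond less as exposure accumulates. People repeating a social stress test, for instance, may no longer brood afterwards, possibly because the novelty has gone. In your neurons, eArch3.0 inhibition can fade within a minute, for unknown reasons, which could hide an effect on later behavior. For such an outcome I would choose eNpHR3.0, which can last 30 minutes at about 10 mW, and check its persistence, because labs report mixed results.

To distort an answer, though, the fading has to precede the measurement. Your flinch is over within the first second of light, when Arch is effective. Firing may well recover during the remaining minutes, but that cannot change a response already recorded. Keep eArch3.0 and run the session as planned.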